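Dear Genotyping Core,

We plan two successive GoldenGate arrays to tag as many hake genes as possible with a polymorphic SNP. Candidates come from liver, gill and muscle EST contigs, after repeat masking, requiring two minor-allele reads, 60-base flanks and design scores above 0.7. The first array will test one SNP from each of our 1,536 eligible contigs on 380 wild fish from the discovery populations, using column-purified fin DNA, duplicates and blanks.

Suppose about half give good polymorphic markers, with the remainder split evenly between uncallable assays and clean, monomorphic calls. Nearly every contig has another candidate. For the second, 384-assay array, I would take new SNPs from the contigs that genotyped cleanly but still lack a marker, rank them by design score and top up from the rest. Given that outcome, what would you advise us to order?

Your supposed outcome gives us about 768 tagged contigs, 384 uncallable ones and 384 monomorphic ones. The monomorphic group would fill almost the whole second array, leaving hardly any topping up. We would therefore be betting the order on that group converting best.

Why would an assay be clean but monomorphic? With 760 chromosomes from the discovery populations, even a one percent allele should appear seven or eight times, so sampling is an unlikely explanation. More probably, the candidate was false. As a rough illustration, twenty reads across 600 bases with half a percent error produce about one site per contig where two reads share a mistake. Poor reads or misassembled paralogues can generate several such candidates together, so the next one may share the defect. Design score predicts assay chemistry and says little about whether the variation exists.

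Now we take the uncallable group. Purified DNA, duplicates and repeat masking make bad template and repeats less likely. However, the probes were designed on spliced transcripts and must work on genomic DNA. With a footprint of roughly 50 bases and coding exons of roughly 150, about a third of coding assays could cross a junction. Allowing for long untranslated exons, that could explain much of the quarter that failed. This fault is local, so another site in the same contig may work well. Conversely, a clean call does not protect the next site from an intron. So what does a clean call actually vouch for? Your rule assumes that a contig which genotyped well once is a good contig. That feels safe because tight clusters are how we normally recognise a trustworthy assay. But the second array replaces the oligos, which worked, and keeps the alignment, which predicted a variant that was not there. With only two minor-allele reads required, the same two misleading reads may well supply the next candidate. For an uncallable contig, we replace the probable culprit and keep an alignment that nothing has yet discredited. That group should therefore yield more markers, although the margin is uncertain and would narrow if hake exons are unusually short.

I would reverse your priority. Order one new SNP from each of the roughly 384 uncallable contigs that has an eligible candidate clear of the failed oligo sites. Use monomorphic contigs only to fill leftover places, however high their design scores.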